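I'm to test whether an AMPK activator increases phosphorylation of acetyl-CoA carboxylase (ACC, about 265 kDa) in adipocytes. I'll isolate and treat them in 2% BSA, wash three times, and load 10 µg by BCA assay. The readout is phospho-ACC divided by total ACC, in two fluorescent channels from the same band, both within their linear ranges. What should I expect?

My load comes from an assay that counts any protein, and such totals exaggerate one ingredient whenever others contribute. Chemists likewise overestimate hydrogen bonding from a fading infrared band when radicals also weaken it, probably by associating with neutral molecules.

Here BSA can survive washing, depress target signal per total protein, and attract antibodies at 60–65 kDa. That's why cells going straight to lysis for a GLUT4 blot are best digested without it.

But I'm dividing ACC by ACC. Underloading shrinks both signals equally, and albumin runs nowhere near them. If the activator works, the ratio should rise, carryover or not. I'll keep the BSA, wash as planned, and compare treated and untreated ratios directly.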